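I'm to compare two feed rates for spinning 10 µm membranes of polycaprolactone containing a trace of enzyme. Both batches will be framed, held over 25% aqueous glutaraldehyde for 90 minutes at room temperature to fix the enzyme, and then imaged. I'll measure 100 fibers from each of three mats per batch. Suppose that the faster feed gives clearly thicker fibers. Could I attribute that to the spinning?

I'll be measuring after a humid treatment, and a treatment that softens fibers can change their width. That is a real difficulty with thin gelatin, which can swell and fuse in this same chamber. It keeps its diameter when spun and crosslinked on a thick polyvinylpyrrolidone mat, which probably takes up the moisture.

For that difficulty to arise, however, water has to soften the fiber. Polycaprolactone is hydrophobic, absorbs very little water and holds its shape at room temperature, even when immersed. Ninety minutes of damp air won't reshape it.

So yes, with the other settings held constant, I could put the difference down to feed rate. I'll treat the framed mats without a backing and compare the mean diameters, counting each mat as one replicate.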